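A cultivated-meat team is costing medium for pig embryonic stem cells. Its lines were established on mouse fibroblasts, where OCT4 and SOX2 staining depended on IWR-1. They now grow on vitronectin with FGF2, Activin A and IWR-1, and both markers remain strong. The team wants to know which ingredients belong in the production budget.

A withdrawal result describes cells together with the environment in which they were tested.

**Why can't the old staining settle the budget?**

Feeders probably supply the WNT that IWR-1 blocks. Primed cattle cells need the inhibitor on mouse feeders but can retain both markers without it for at least four passages on vitronectin with FGF2 and Activin A. Laboratories disagree on this, and it cannot be assumed for pigs, so check directly.

**What should the team run?**

Give two adapted lines 2.5 µM IWR-1, 3 µM of the WNT agonist CHIR99021, both or neither. Withdraw IWR-1 on feeders in parallel as a positive control. Assess growth, OCT4 and SOX2 after four to five passages.

**Which outcome would justify cutting the inhibitor?**

Markers should vanish in the feeder control and with CHIR99021 alone, but persist in the other three arms. The cells would then be WNT-sensitive, with little basal signal to block. Confirm prolonged stability, normal karyotype and differentiation capacity before cutting it. If markers fade on vitronectin with neither compound, it stays in the budget.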